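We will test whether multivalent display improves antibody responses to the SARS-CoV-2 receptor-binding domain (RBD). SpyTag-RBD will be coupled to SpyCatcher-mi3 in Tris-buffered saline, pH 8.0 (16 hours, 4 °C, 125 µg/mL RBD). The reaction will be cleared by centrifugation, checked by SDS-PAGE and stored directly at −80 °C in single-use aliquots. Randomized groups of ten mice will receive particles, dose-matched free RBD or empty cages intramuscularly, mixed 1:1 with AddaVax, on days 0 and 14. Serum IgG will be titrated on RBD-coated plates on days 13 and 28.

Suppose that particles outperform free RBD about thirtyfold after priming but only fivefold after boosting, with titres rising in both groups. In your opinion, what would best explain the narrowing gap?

An ELISA titre reflects both the amount and the avidity of IgG that binds the coating antigen. Antibodies against the cage should not register on RBD-coated plates, and the empty-cage sera check this. If the coating protein carries SpyTag or a purification tag shared with the immunogen, anti-tag antibodies could contribute, but these short peptides are unlikely to rival the whole domain. If multivalency did nothing, the dose-matched groups should be similar at both bleeds, which they are not.

Freezing without cryoprotectant could aggregate particles or unfold some RBD. To explain the narrowing, however, the damage would have to be much greater in the boost dose than in the priming dose. Single-use aliquots each undergo one thaw, and two more weeks at −80 °C should change very little. Both components are fairly robust, and the thirtyfold advantage after priming shows that the thawed material is potent.

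Assay saturation could also compress the difference, but only if the strongest sera exceed the dilution series or are compared at a single dilution. Titration through the endpoint removes that concern.

The best explanation is that boosting lets the free-RBD group partly catch up. Multivalency helps most at priming, when rare, low-affinity naive B cells need receptor cross-linking and efficient antigen delivery, and the cage supplies additional T-cell help. Free RBD primes poorly but leaves memory cells that are more numerous, of higher affinity and easier to trigger with monomer in adjuvant. The particle group starts much higher and gains proportionally less, as existing antibody masks epitopes and plasma-cell expansion approaches its limits. The figures imply that the free-RBD titre rose about six times more than the particle titre did. Display therefore gives a faster response and a smaller, but still real, advantage after two doses.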